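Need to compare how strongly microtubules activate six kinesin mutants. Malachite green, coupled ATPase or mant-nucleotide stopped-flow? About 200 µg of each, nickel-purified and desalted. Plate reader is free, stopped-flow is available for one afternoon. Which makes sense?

Use the NADH-coupled assay. It gives continuous rates, regenerates ATP, and yields both kcat and the microtubule concentration for half-maximal activation, with plenty of protein to spare.

Start with 20 to 50 nM motor in 100 µL of low-salt PIPES buffer containing 1 mM MgATP, 2 mM PEP, 0.25 mM NADH, about 10 U/mL each of pyruvate kinase and lactate dehydrogenase, and 10 to 20 µM taxol. Include 2 mM extra MgCl2 and about 25 mM potassium for pyruvate kinase. Read at 340 nm for ten minutes at 25°C across eight microtubule concentrations from zero to 20 µM tubulin dimer. Subtract microtubule-only blanks and fit a hyperbola with a basal offset, running wild type on every plate. Check once that doubling the motor doubles the rate.

Basal rates need more motor, around 1 µM. Nickel preps can carry contaminating ATPases that distort fold activation, so compare the stimulated rates and half-maximal concentrations first. Pellet and resuspend the microtubules to remove free tubulin and GTP.

Malachite green is better for nearly dead mutants, provided your buffers are phosphate-free. Save the stopped-flow afternoon for mant-ADP release on the one or two mutants with interesting defects.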